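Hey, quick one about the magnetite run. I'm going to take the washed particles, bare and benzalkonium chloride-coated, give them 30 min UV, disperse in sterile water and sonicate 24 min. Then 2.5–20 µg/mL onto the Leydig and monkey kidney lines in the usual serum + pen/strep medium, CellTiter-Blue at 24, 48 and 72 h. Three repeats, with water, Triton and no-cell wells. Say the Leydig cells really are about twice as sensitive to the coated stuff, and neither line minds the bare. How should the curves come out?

I first ask what the treated wells contain that the water controls don't. Magnetite absorbs light, so it could dim the resorufin signal without harming cells. At 20 µg/mL or less over a few millimetres, though, I'd roughly expect a loss of a few percent to a tenth. That can't create a twofold difference between lines, and the bare particles would reveal it.

Could they also carry bacteria? UV penetrates dark powder poorly, but survivors would have to grow in pen/strep, and enough growth to distort the readings should become visible by 72 h. I consider that unlikely with washed particles.

The lines may also reduce resazurin at different rates, but normalizing each to its own time-matched water control cancels that, provided the signal stays linear.

So I expect the curves to show the real difference. Bare particles should stay near 100% in both lines, perhaps dipping slightly at the top dose. Coated particles should give a dose-dependent fall, probably deepening with time, with the Leydig curve shifted left to about half the kidney line's IC50. If the kidney line doesn't reach 50% by 20 µg/mL, you'll have only a lower bound on its IC50. Triton should sit near the no-cell background.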